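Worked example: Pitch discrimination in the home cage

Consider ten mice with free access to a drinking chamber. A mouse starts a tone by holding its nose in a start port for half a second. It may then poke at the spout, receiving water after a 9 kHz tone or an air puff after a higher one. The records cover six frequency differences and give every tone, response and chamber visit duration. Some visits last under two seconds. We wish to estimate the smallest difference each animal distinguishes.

First ask what makes a visit a trial. When entry alone triggers the tone, mice that dart in and out with no intention of drinking are scored as withholding. This inflates false alarms and makes thresholds look too high, which can justify a duration cutoff.

Here, however, the tone requires a sustained hold in the start port. A passing mouse generates no trial, and one that requests a tone and promptly leaves has given an answer. Removing short visits would throw away real decisions, so score every initiated trial as usual.

For each animal and frequency difference, obtain the hit rate H from punished trials and the false-alarm rate F from safe trials on the same days. Each rate is (trials without a spout poke + 0.5)/(trials + 1). Calculate d′ = z(H) − z(F), where z is the inverse normal cumulative distribution, and interpolate the difference at which d′ equals 1. Follow the criterion, −[z(H) + z(F)]/2, to separate growing caution from declining sensitivity. Finally, repeat an easy difference to confirm that performance recovers.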